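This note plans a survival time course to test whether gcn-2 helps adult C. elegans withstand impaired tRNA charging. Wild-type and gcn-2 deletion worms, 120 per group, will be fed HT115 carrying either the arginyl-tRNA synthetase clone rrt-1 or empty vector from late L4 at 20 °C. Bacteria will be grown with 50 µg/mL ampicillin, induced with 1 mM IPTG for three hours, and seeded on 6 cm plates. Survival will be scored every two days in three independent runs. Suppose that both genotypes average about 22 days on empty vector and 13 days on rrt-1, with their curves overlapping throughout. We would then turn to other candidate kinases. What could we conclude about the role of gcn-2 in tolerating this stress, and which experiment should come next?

Would I believe that the RNAi had done something? Yes. A fall from 22 to 13 days argues against failed induction, and three runs with 120 worms per group make a large missed difference unlikely. Matching control curves also argue against general frailty in the mutant.

Does the overlap then show that gcn-2 is dispensable? It shows no detectable survival benefit at this one strength of knockdown. To go further, I would need to know that the pathway was engaged and that the stress was one it could relieve.

Could the stress be beyond relief? GCN-2 responds to uncharged tRNA by phosphorylating eIF2α, reducing translational demand, but that cannot substitute indefinitely for an essential enzyme. Continuous, undiluted RNAi might deplete the synthetase until both genotypes fail on the same schedule, hiding protection that would matter during a partial shortage.

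Doesn't survival to 13 days leave room for the mutant to die sooner? It does, which gives the negative result some weight. But much of that interval might be the time needed to lose existing enzyme and for tissues to fail. Nothing in the plan distinguishes this from tolerance.

Might GCN-2 never have been activated? That is also possible, since shortened life measures neither tRNA charging nor kinase activity. Could another kinase be compensating? PEK-1 could, but I would want to see eIF2α phosphorylation rise in the deletion strain before pursuing it.

What would I do next, then? I would postpone the other kinases and repeat the survival comparison across a graded knockdown, using 100%, 50%, 25%, 10% and 0% rrt-1 bacteria mixed with empty vector at constant total density. My one added check would be phosphorylated relative to total eIF2α in both genotypes after about two days, before deaths begin.

What do I expect? I am fairly confident of gcn-2-dependent phosphorylation, but unsure whether the survival curves will separate. Earlier mutant death at intermediate doses would support a protective role. Overlap across mild to severe stress, despite demonstrated activation in wild type, would persuade me that gcn-2 contributes little to adult survival here and that it is time to move on.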